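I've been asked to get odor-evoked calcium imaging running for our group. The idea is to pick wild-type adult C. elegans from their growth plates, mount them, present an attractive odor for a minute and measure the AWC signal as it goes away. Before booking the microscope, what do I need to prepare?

I need unseeded plates. Adults mounted directly from food give no evident rise at odor offset, but those kept without food first do respond. Whether that reflects nutrition or adaptation to bacterial smells, my preparation is the same. Since other groups' experience is mixed, I'll spend the first session comparing roughly ten fed worms with ten starved ones, then try a few different waits. If starving helps, I'll adopt a wait that gives dependable peaks and hold every group to it, counting the minutes spent mounted.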